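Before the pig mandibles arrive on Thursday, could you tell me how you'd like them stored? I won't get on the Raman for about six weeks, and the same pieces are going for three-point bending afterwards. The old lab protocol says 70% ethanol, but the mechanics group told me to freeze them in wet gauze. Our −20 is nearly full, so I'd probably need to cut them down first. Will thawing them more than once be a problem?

Go with the mechanics group and freeze them at −20 °C, wrapped in gauze soaked in PBS or saline. Six weeks like that is fine for both Raman and bending. Ethanol dehydrates the collagen, changing stiffness, toughness and the matrix bands, and rehydration doesn't reliably undo all of it.

Cutting them down on Thursday is a good idea, but agree the dimensions with the mechanics group first. For machined beams, a span of around 16 times the thickness is a common target, so a 3 mm beam needs about 60 mm of length including overhang. If the design isn't settled, keep oversized pieces from the lower border of the mandibular body, clear of the tooth roots, using the same site and direction in every animal. If they want to bend whole hemimandibles, just split them at the midline and borrow freezer space.

Remove the bulk of the soft tissue and saw under irrigation so the bone doesn't heat up. Wrap each piece separately, double bag it with the air pressed out, and include a pencil label giving animal, side and orientation. Keep ink off the bone because it can fluoresce. If you can't finish that day, they'll be fine wrapped and damp at 4 °C overnight. Avoid a frost-free freezer, as its warming cycles dry samples out.

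Two or three thaws are unlikely to matter much for cortical bone mechanics, though repeated cycles can alter the Raman matrix bands, so keep the number low and equal across specimens. Ideally, thaw each batch once, overnight in the fridge, do the Raman with the pieces kept moist, and bend them that day or the next. Give them a couple of hours in saline at the test temperature before bending. If the bookings are more than a couple of days apart, refreeze in between.

Freeze a few offcuts separately, too, so you can work out laser power and exposure without thawing a real specimen.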